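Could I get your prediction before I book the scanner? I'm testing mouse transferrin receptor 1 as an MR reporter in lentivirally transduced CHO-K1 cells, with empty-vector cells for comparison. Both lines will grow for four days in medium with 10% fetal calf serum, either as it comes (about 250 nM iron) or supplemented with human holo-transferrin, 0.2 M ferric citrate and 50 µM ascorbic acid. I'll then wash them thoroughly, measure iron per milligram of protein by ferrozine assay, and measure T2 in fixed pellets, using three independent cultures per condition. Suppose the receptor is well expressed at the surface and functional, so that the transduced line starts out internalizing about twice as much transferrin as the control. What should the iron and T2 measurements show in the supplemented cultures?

As written, I'd expect both supplemented lines to die, leaving no interpretable difference in iron or T2. Did you mean 0.2 mM ferric citrate?

Cells commonly tolerate a few hundred micromolar, and toxicity becomes worth checking around a millimolar or two. At 0.2 M you are a hundredfold beyond even that. You would add roughly 200 mOsm or more, acidify the medium unless it was neutralized, tie up calcium and magnesium with citrate, and impose a huge iron load, with ascorbate encouraging redox cycling. A twofold difference in transferrin uptake is irrelevant over four days of that. Whatever you recovered could read high in iron and have a very short T2, but that would reflect precipitate and iron bound to debris in both lines.

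At 0.2 mM, I'd expect both lines to load iron, with the receptor line probably showing more per milligram of protein and a shorter T2, though not necessarily by twofold. Correct the concentration and check viability at four days before you book the scanner.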